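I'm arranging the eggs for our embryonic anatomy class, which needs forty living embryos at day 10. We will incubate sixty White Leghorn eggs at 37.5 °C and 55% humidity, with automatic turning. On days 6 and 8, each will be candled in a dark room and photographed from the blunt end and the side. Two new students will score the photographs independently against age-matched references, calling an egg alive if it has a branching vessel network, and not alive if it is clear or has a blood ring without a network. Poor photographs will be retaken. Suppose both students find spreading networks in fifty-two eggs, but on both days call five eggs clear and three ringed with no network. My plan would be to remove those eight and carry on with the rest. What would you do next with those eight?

By day 8, a living chick embryo has a broad network of vessels that shows well through a white shell. A clear egg at that age was either infertile or stopped developing very early, while a blood ring without a network is the usual sign of an embryo that began developing and died. Neither will give you a living specimen on day 10.

Could a living embryo have been missed? One might lie out of view or be a little behind on day 6, but you have two angles and another look two days later. A growing embryo does darken the egg and can obscure its own outline, yet its vessels spread further as it grows, so it would not look clear. Two beginners could share a mistake, such as taking the vein at the edge of a healthy yolk circulation for a blood ring. Your rule guards against that, because a healthy border has branching vessels inside it. Poor photographs are retaken, and the networks seen in fifty-two other eggs show that the lighting and the students can pick up what matters.

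The numbers give no reason to suspect the incubator either. Five clear eggs and three early deaths among sixty are ordinary losses, and your conditions are standard. Opening the eight might separate infertility from very early death, which would interest a breeder, but it would change nothing for your class. You could lose twelve more embryos in the remaining two days and still have forty, whereas I would expect you to lose no more than one or two at this stage.

Keeping the eight for another candling therefore offers almost nothing, and dead eggs left warm can spoil and contaminate their neighbours. I would be very confident in the students' calls. Take the eight out on day 8, dispose of them unopened through your usual biological waste route, and carry on incubating the fifty-two.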